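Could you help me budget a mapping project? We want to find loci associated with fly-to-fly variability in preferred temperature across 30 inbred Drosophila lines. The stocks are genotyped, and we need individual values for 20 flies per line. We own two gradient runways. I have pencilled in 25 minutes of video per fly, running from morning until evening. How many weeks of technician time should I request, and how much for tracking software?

Request about three weeks, plus setup, and skip the software. An isolated fly reaches its preferred temperature in roughly three minutes, so record the temperature at its position once, at that point. All-day filming would inflate the very variability you want to map, because flies choose warmer spots as the day advances. Allowing two minutes for handling, two runways process 48 flies per two-hour afternoon window, finishing 600 in 13 sessions. Interleave the lines. Support for this duration is modest, so pilot it against 10 and 20 minutes, especially in sluggish lines.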